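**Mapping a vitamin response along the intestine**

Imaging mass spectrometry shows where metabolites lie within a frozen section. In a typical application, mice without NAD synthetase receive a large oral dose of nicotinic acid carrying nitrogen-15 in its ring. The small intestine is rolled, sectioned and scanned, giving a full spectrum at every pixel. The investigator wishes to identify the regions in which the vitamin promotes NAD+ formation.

A responding region may look blank in the heavy NAD+ image. BST1 can exchange the nitrogen-15 base of nicotinic acid riboside for native nicotinamide, and the nicotinamide riboside produced becomes light NAD+ independently of synthetase.

Always image vehicle-treated mutants alongside, and calibrate regional amounts against extracts of adjacent sections. After correcting for natural isotopes, calculate dosed minus vehicle for light and total NAD+ in each region. Identify responding regions by their total increase. Where that increase is light, accumulation of heavy nicotinic acid riboside and light nicotinamide riboside supports exchange as its source.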